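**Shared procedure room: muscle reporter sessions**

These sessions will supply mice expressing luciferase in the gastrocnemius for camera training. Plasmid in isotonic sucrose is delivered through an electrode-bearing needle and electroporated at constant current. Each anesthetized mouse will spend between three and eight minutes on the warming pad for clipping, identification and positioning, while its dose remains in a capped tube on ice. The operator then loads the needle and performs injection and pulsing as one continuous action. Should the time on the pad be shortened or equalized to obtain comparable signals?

No change is needed. Waiting reduces expression when DNA in sucrose is already in the muscle and the pulses have yet to arrive. In that interval the lowered conductance recovers, and at constant current a minute's delay costs about half the signal. Here the dose is still in its tube throughout the time on the pad. There is no conductance drop to fade, and no DNA in the tissue to disperse or degrade. Follow the ordinary procedure.

1. Prepare DNA at 2 µg/µL in 10% sucrose. This carrier lowers local conductance, whereas saline raises it.
2. Set the stimulator to five 4 ms square pulses at 50 mA, with a 120 V limit. Using one setting gives each animal the same pulse train.
3. Anesthetize, clip, identify and position the mouse on the pad. Take the time each animal needs, since a well-positioned leg makes needle placement easier.
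4. Load the injection needle, which carries two 2 mm electrodes 1 mm apart. Their fixed spacing keeps the geometry the same between animals.
5. Insert until the first electrode is through the fascia, so that the dose enters the muscle.
6. Inject 50 µL, advance the final 2 mm and pulse, in the usual continuous action. The advance centers the electrodes in the bolus.
7. Enter the voltage and the conductance, G = I/V, on the session sheet as the routine record of delivery.
8. Withdraw the needle and keep the mouse warm until it wakes, because anesthesia impairs temperature control.

Keep the existing schedule, and let preparation take its three to eight minutes for each mouse.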